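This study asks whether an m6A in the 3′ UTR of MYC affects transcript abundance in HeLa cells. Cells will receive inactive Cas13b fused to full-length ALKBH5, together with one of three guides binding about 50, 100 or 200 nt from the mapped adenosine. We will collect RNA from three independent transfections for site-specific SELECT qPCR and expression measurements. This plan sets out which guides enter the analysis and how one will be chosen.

All three guides will be analysed as candidates. A spacer needs to cover the methylated base when the editor is dLwaCas13a on a short linker to the isolated ALKBH5 catalytic domain, whose reach appears very narrow. Our editor is full-length ALKBH5 on dCas13b, which can act from flanking positions, so the design stands. We will rank guides by SELECT product, 2^(−ΔΔCt), normalised to an unmethylated MYC position and a non-targeting guide. More product means less methylation. The best guide will be repeated with a catalytically inactive fusion before we interpret abundance changes.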